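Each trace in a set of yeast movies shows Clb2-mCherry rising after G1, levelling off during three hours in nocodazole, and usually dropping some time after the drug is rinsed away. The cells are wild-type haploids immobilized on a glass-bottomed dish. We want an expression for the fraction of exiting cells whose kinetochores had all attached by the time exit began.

Read Mad2-GFP localization, L, at the moment T when each cell's Clb2 starts dropping. To see why, let A be the time of its final attachment. Satisfaction requires A ≤ T, yet Clb2 supplies only T. Attachment can take an hour, during which inhibition probably weakens, so T < A is common and can describe most exits.

Because unattached kinetochores recruit Mad2, L(T) serves as a proxy for the missing order. Taking G as the highest G1 localization gives, among cells degrading Clb2 fully:

Satisfied fraction = (number with L(T) < 1.1G) / (total number).

The remainder slipped despite the rinse.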